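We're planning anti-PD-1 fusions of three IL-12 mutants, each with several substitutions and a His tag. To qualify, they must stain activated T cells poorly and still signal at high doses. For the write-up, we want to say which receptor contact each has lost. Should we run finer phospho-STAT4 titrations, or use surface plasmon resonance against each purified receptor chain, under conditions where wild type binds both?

**Best answer:** Taking a receptor apart does invite caution, since a lone subunit can lack contacts that the assembly provides. One nanobody, for example, recognises histones H2A and H2B together but neither separately.

With IL-12, that causes trouble when weak binding to one chain is taken to mean weak binding to cells. A p35 mutant may still cling to cells, probably through p40, and gain nothing from targeting. But your entry requirement is poor staining of T cells, which carry the complete receptor. You are asking the separate chains only to locate the defect, which they can do and a signalling curve cannot.

Use surface plasmon resonance. Run a concentration series of each mutant and wild type over IL-12Rβ1 and IL-12Rβ2 separately, subtract the reference channel, and report which affinity falls.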